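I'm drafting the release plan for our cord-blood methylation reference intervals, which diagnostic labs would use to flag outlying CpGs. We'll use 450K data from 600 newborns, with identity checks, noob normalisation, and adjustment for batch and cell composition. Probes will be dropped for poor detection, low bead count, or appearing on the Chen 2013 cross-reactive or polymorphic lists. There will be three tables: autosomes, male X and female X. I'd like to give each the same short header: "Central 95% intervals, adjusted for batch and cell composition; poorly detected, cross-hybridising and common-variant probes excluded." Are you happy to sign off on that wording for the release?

The header makes the same promise for three tables, so each clause must hold for X as well as for the autosomes. The adjustment and detection clauses describe operations performed on these samples. Separating the sexes accommodates X inactivation, and roughly 300 newborns per sex is adequate for central 95% intervals, although their limits will be less precise than the autosomal ones.

The exclusion clauses depend instead on the coverage of borrowed lists. Cross-reactivity is identified by aligning probe sequences against the genome, which naturally includes the sex chromosomes. A polymorphism list depends on the variant calls supplied to it, and X calls are often processed separately from autosomal calls. There is consequently a risk that the named polymorphic list covers X poorly or not at all. Nothing in the plan establishes that coverage. The filter would run without error and remove many probes overall, even while leaving every variant-affected X probe in place.

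Such a gap would matter diagnostically. A variant that destroys a CpG can produce a nearly complete loss of apparent methylation in a hemizygous boy and a partial shift in a heterozygous girl. Where carriers are frequent, they widen the interval and can hide real abnormalities. Where they make up less than about 2.5% of the group, healthy carriers may be flagged as outliers. These probes can still give strong signals, so detection and bead-count filters would not reliably remove them, and normalisation would not correct them.

Sign-off should wait for one quick check, which is to tabulate the polymorphic list by chromosome, separately from the cross-reactive list. If X probes are flagged at a rate broadly comparable to autosomal probes, the wording can stand. If they are absent or markedly scarce, filter both X tables against a common-variant annotation that covers X before releasing them under that header.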